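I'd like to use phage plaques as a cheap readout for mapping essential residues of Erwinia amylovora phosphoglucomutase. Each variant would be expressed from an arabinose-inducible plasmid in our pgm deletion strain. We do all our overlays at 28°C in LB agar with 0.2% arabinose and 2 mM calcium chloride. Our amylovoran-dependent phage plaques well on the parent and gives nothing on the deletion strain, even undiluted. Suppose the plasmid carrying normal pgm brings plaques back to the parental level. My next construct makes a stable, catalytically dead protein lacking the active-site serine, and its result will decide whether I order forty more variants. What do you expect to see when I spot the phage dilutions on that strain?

Your deletion gives nothing even with undiluted phage, and normal pgm restores plaques. That fits a straightforward chain in which the enzyme supplies glucose 1-phosphate, this feeds the sugar nucleotides needed for amylovoran, and amylovoran lets the phage infect. The question is whether anything in the new strain could restart that supply.

The medium is unlikely to do so. Any bypass provided by LB, arabinose or another cellular mutase was already available to the deletion strain under the same conditions. Calcium may help adsorption, but it cannot replace a missing receptor. Nor is there an obvious structural job that a stable, inactive enzyme could perform to restore the polysaccharide.

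The induction level deserves more thought. At 0.2% arabinose you may be making far more enzyme than the cell needs. Plaquing should rise with activity and then level off once there is enough receptor, so a variant with only a small percentage of normal activity could look fully functional. At much lower induction, the same variant might fail.

Does that apply to this construct? The active-site serine carries the phosphate that is passed to and from the sugar, so removing it disables the normal catalytic cycle. A trace of serine-independent turnover is conceivable, but amylovoran is a bulk product requiring sustained sugar supply in growing cells. If the protein is dead as you describe, making more of it should achieve nothing. Masking by overexpression is a greater concern for the partly active variants among your next forty.

Reversion should not mislead you either, because rare repaired cells could not support visible plaques in an otherwise resistant lawn.

I expect an intact lawn at every dilution, including the undiluted spot, just as on the deletion strain. I am fairly confident of that, with trace activity being the main way I could be wrong. Spot the same dilutions on empty-vector and normal-pgm strains that day, and if the mutant matches the empty vector, order the forty. Read their results as identifying residues needed for function at this expression level, since milder defects will probably go unseen.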